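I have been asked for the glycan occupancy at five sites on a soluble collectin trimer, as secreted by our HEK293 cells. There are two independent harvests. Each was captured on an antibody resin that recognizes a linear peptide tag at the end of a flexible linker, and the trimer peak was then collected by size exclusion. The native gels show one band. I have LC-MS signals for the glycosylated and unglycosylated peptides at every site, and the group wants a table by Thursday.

Does this material represent the secreted trimer? I would doubt it if capture had depended on the protein's fold or glycans. Antibodies of that kind select a subpopulation and can raise apparent occupancy by some 20 percentage points or more, even far from the epitope. I would then need a preparation made by tag capture and size exclusion.

That is what I already have. This antibody binds a linear tag on a flexible linker, so it has no evident reason to prefer well-folded or fully glycosylated molecules. The sizing step has removed the monomers and dimers that also carry the tag, and the gels agree. No further purification is needed.

I will do the usual calculation at each site, dividing the glycosylated signal by the sum of the glycosylated and unglycosylated signals. The table will show both harvests and their mean, under the heading "secreted trimer, purified by tag capture and size exclusion." It will describe what reached the medium as trimer, which is what the group asked for.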